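Colony counts are meant to tell us how many cells a culture holds. Candida yeast lacking one wall-cutting enzyme stay attached in rich broth, however, and each cluster founds just one colony, so the count falls short.

Spontaneous electrical signals at fly synapses are used to size one packet of transmitter. In hyperexcitable mutants they read high, probably because several packets leave together. The first method mistakes several for one, and the second probably does too.

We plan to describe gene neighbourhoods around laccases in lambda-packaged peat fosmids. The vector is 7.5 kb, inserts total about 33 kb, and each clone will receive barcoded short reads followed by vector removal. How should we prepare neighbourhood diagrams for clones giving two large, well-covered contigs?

Our clone, like the colony or signal, may contain multiple units, here inserts. A single diagram would then invent neighbours. Gentler conditions won't separate ligated DNA, so we must determine its structure.

Two inserts can alternate with two whole backbones in one circle, which short-read assembly and vector removal disguise. Normal insert length proves nothing here, as 48 kb still packages.

1. Restreak, then count contig ends adjoining vector in untrimmed reads. Four should indicate two inserts.
2. Assemble the circle from long reads spanning each backbone and its unique flanks.
3. Confirm with a digest whose predicted patterns differ.
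4. Wherever vector separates the contigs, draw and classify them separately.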